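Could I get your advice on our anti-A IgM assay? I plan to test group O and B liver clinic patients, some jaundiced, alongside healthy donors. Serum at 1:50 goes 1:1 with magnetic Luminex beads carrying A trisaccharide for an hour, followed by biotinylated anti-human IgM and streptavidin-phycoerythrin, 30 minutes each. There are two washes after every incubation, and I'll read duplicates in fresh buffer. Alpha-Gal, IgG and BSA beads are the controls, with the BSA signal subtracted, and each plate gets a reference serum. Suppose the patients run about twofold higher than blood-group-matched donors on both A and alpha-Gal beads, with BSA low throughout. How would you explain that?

Let's imagine the twofold rise proves false and work backwards from the detector. Bilirubin is an obvious suspect, since it absorbs light and binds albumin, and a clean reference serum wouldn't reveal its effects. But we have serum at 1:100 in the well, then six washes, and we read in fresh buffer. Very little pigment reaches the laser. Absorption would lower the signal, and fluorescence from pigment stuck to albumin should appear on our BSA beads. We would need a doubling confined to the glycan beads, which is very unlikely.

Going back another step, we detect any IgM on the bead, including rheumatoid factor attached to bound anti-A or anti-Gal IgG. BSA beads would miss that, and rheumatoid factor does occur in liver disease, especially hepatitis C. However, it would have to contribute as much signal as the specific IgM across much of the group, and it should light up our IgG beads. If those resemble the donors' readings, we can set it aside.

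That leaves biology. Chronic liver disease often raises immunoglobulins, as gut microbial products escape hepatic clearance and stimulate B cells, and IgM is particularly high in primary biliary cholangitis. Anti-A and anti-Gal both recognise glycans resembling those of gut bacteria, so we would expect them to rise together.

We should read this as a real, roughly twofold increase in circulating glycan-binding IgM, most likely from a broad polyclonal rise. Measuring total IgM and splitting patients by diagnosis will tell us whether these antibodies simply rise in proportion. We needn't exclude the jaundiced samples.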